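A low dose of induced CRY1 protein can add nearly an hour to the daily cycle of mouse clock tissue, yet do almost nothing when its partner PER2 carries luciferase. Untreated cycles are similar. The fusion possibly changes how the partners interact, although this is untested.

Membrane imaging has a comparable trap. A dye on an apparently unimportant side chain of lipid II, a bacterial wall precursor, can abolish the patches that an antimicrobial protein otherwise forms, probably by hindering binding or assembly. In each case, a seemingly innocent label sits on a molecule whose contacts determine the result.

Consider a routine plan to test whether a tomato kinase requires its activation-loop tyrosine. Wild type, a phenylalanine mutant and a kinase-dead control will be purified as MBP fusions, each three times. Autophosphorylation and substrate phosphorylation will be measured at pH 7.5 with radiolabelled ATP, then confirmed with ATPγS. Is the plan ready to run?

MBP corresponds to the luciferase and the dye, and it is present in every tube. Active wild type, like a normal untreated clock, cannot show how the fusion responds to a further change. If MBP steadies a marginal mutant, all the measurements could agree that an important tyrosine is dispensable.

The plan therefore needs another arm. The same phenylalanine mutant of a plant kinase can keep both activities on MBP and lose nearly all of both on GST, whichever detection method is used, while wild type stays active. The mechanism is unproven, and neither tag is known to be the truthful one.

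Prepare the three proteins as GST fusions in parallel, giving this priority over ATPγS confirmation. Include samples with the tags cleaved and removed, match molar concentrations, and compare background-corrected linear rates within each format. Accept the substitution as tolerated only when every format retains activity.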